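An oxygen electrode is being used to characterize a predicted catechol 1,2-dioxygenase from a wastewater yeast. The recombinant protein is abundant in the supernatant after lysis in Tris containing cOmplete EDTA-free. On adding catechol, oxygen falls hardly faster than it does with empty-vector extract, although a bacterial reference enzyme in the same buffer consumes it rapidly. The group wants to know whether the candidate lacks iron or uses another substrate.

Start from the reaction, which consumes one oxygen molecule per catechol cleaved. With the empty-vector rate subtracted, U/mL equals oxygen consumption in mM per minute, multiplied by chamber volume and divided by sample volume.

This counts only enzyme still working in the chamber, whereas a gel also shows disabled protein. Roche cOmplete EDTA-free can leave a yeast catechol 1,2-dioxygenase with roughly a twentieth of its activity. An inhibited enzyme, an iron-deficient enzyme and a misannotated protein can therefore give the same trace. The bacterial reference cannot distinguish them, since its sensitivity may differ. The cocktail must be varied on the candidate itself, which leads to these steps.

1. Record the present result as inconclusive, with inhibitor interference suspected.
2. Harvest new cells and halve the pellet. Desalting the old extract is no substitute, because the effect may not reverse.
3. Break both halves cold, near pH 7.5 and without EDTA, giving only one the cocktail.
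4. Measure straight away. Crude extract can lose about half its activity in a day at 4°C, and all of it on freezing.
5. Run the calibrated electrode at 25°C with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. Include empty-vector and known-active controls.
6. Expose some cocktail-free extract to the original dose for the original time. If omission restores uptake and addition suppresses it, call the gene functional and revisit earlier negatives.
7. If the unprotected protein degrades, check single inhibitors in the same way, or promptly purify by metal affinity, desalt and refrigerate.
8. Only if fresh, cocktail-free extract stays inactive should you examine iron loading, tag position and other substrates.

The sensitivity is documented for just one enzyme, and the responsible ingredient, mechanism and dose dependence are unknown. The paired extracts and step 6 show whether it applies here.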